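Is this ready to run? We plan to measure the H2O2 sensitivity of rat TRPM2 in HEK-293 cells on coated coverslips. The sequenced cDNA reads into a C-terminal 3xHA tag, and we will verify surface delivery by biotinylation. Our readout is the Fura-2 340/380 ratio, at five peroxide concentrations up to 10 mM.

Best answer: Uneven dye loading is the usual objection, but your ratio largely cancels it. I'd look harder at letting a labelled protein speak for the native one. Even a terminal label can weaken a contact needed for one particular state. A fluorescent dye, for example, can destabilise one of two orientations in which proteins pair, while overall binding stays tight.

Here the vulnerable state is the open channel. Human TRPM2 with your tag gets to the membrane, yet scarcely answers peroxide and gives much smaller ADP-ribose currents, probably through disturbance of its NUDT9H domain. I suspect the same in rat, in which case you would underestimate sensitivity while passing your surface check.

Before running, place a stop codon right after the first HA repeat, which recovers most function in the human channel. Compare that version, your original, untagged and mock at 10 mM H2O2. If the repeats are harmful, the original should lag behind. Proceed with single HA if it tracks untagged.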